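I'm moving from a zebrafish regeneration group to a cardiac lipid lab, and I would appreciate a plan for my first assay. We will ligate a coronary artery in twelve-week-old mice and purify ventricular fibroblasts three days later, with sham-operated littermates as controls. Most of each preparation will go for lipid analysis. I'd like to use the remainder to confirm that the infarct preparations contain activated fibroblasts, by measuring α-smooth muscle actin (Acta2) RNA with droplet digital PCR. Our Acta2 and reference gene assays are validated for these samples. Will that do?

Yes, it will. Acta2 fails as an activation readout in adult zebrafish after part of the ventricle is cut away, where fibroblasts respond without detectably inducing it. There you would count cells carrying a col1a2 fibroblast reporter and measure the activation genes postnb and fn1a/b in fibroblasts and the outer heart layer. Your cells will come from adult mice three days after infarction, and in that setting Acta2 RNA rises and marks activated fibroblasts.

1. Collect the infarct and its border on day three, and take the corresponding ventricular region from each sham. Keep animals separate, because the mouse is your unit of replication.

2. Purify the fibroblasts by your usual procedure. Include both groups in each session and keep digestion times equal, so that handling is balanced.

3. Split each fresh suspension. Freeze the lipid portion and lyse the RNA portion immediately, so that both describe the same cells at the same moment.

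4. Extract the RNA, remove genomic DNA and reverse-transcribe equal amounts from every sample.

5. Run Acta2 and your reference assays with the normal no-template and no-reverse-transcriptase controls. Dilute the cDNA enough to leave plenty of negative droplets, since the concentration is calculated from their proportion.

6. Correct each concentration for its dilution. Divide the Acta2 value by the geometric mean of the reference values to obtain one normalized measurement per mouse.

7. Compare the log-transformed measurements between infarct and sham groups. Plot every animal, and report the fold change with its confidence interval.

Read higher Acta2 in the infarct preparations as evidence of fibroblast activation, and go ahead with the lipid analysis as planned.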